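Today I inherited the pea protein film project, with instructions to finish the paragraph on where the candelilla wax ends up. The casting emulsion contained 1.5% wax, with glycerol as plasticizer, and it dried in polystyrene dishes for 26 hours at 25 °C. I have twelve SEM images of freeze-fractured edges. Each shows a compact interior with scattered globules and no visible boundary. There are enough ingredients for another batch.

Those globules account for only some of my wax. More could lie at either face without altering the fracture's texture, so I can't write "dispersed" yet. I'll repeat the batch with Sudan III-stained wax and look for red bands in cross-sections under the light microscope, alongside an unwaxed blank. I'll also search several SEM fields on each face for crusts. The dish side gets equal attention, even though wax floats. Meanwhile, my draft will read: "Globules were present and no layers were resolved, but enrichment at either surface remains possible."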